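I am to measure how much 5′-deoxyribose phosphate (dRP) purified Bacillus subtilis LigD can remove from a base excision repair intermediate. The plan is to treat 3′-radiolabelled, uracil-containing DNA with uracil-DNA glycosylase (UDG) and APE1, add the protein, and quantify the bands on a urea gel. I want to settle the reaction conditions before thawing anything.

What will LigD actually meet? It will find a dRP next to a missing nucleotide, and on that substrate it shows no detectable release unless it can fill the gap. My instinct to strip out metal and nucleotide, which the lyase chemistry doesn't need, would make good protein look dead. So would adding only Mn²⁺. Probably LigD needs the upstream 3′ end to abut the downstream duplex, though APE1 might instead cover the site until synthesis dislodges it.

Either way, I must look up the template base and supply its partner. For G, I can use 10 µM dCTP or CTP with 0.64 mM MnCl₂, 57 nM LigD and 0.53 nM DNA for 30 minutes at 30°C. Free dideoxy-CTP is inserted too poorly to substitute.

Afterwards I'll stabilise surviving dRP with 100 mM fresh NaBH₄ on ice. Release includes unsealed dRP-free strands and sealed ones, which run with uncut DNA, so I need a no-LigD lane. I expect about half to two-thirds removal. Manganese and the matching nucleotide go into my very first reaction.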